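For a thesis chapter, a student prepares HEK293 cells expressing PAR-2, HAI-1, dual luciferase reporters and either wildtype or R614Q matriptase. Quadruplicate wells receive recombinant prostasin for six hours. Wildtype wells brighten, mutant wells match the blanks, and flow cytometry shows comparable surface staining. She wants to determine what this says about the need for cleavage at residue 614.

Each reading depends on protein abundance, signaling competence and whether the stimulus suits that variant. Cytometry settles abundance. The wildtype response establishes suitability for wildtype alone. Two unknowns therefore remain for R614Q, and its silence cannot establish incompetence.

Remove one unknown by supplying a stimulus that works for the zymogen. Replace soluble protein with 100 ng of cotransfected, full-length, active prostasin plasmid per well of a 24-well plate. With this membrane-anchored partner, R614Q should approach wildtype, while catalytically dead S805A stays silent. Anchorage probably explains the difference, although dose and timing also change.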